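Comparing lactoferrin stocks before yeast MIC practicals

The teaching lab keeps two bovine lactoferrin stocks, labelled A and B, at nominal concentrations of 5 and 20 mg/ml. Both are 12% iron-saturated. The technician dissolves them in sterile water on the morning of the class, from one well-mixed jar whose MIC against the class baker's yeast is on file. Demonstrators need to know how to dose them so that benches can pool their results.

1. Check where the stocks came from. Matching iron figures can mislead across products or lots, because intact lactoferrin may be an order of magnitude less potent than fragment-rich material. These stocks come fresh from one jar and share its fragment content and iron status. Dose them by concentration as usual, with no comparative gels or iron treatments.
2. Measure protein in both by the same assay, since weighing and incomplete dissolution are the likely sources of any difference.
3. Dilute both to one working concentration, using stock volume = target concentration × final volume / stock concentration. For 1 ml at 2 mg/ml, take 400 μl of A or 100 μl of B if the nominal values hold, and make up with water. Every bench then adds the same volume to its medium.
4. Prepare twofold dilutions around the recorded MIC, with growth and sterility controls. Use a common medium, inoculum and reading time, because each can shift the endpoint.
5. Pool the results. A difference of one well is ordinary assay variation. For larger differences, check pipetting and inoculum first.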